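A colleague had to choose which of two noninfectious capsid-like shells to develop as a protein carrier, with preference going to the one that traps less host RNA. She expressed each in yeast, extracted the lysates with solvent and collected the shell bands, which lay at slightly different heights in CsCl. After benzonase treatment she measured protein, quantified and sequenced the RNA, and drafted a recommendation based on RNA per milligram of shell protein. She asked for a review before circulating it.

Dividing RNA by protein is the natural first move, but it credits all surviving RNA to the shells. Cellular RNA can withstand this entire purification without them. That background varies with density, and even a constant amount makes the lower-yielding shell look worse per milligram. Her ranking could therefore reflect band position or expression level.

She should process equal numbers of empty-vector and producing cells identically, ideally in three preparations, and collect a separate mock fraction at each shell's height, even where nothing shows. Candidate cargo is RNA enriched over its own matched mock. A ratio of at least eight in counts per million, with an edgeR adjusted p below 0.01, is a reasonable start.

Because her decision concerns amounts, and nonselective capture may leave proportions unchanged, she should also compare total yields and RT-qPCR values for candidates and rRNA in equal fraction volumes. She can then rank the shells by (shell-fraction RNA minus matched mock RNA) divided by shell protein, checking enclosure by disrupting and redigesting both fractions. If neither exceeds its mock, these measurements cannot choose between them.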